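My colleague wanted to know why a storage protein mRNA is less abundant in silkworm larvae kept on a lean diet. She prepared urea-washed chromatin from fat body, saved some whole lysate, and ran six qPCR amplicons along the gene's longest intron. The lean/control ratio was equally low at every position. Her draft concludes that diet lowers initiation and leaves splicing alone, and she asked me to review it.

That conclusion is premature. Washed chromatin may retain excised introns whose slow decay adds 3' signal, masking faster splicing, although this is unlikely in typical long mammalian introns. She should tile total RNA too, checking the calibrated control first. If it declines 5' to 3', degradation outpaces elongation, and a rising lean/control total RNA ratio means slower splicing. She should then fit both fractions to F[(L − x)/v + 1/ks + fx/kd], with initiation F, intron length L, position x, independently constrained elongation speed v, splicing rate ks, lariat degradation speed kd and retained fraction f (1 for total RNA).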